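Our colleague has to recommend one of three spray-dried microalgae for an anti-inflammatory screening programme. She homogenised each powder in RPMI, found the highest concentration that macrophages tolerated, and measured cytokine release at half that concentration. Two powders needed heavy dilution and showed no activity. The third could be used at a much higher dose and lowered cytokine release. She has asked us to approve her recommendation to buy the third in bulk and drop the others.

The purchase should wait, because the rejected powders may never have reached an active dose. Dried algae carry growth-medium residues that dissolve into the homogenate and can set the toxicity limit. Removing them may barely shift one powder's limit while moving another's by orders of magnitude, so no common correction can rescue this ranking.

She should wash all three before breaking the cells. Each powder is mixed gently into isotonic medium at 10% w/v and pelleted as slowly as practical, twice, with both supernatants kept. She can then restore the volume, bead-homogenise at 4°C, verify breakage and remove debris at 200 × g for 10 minutes.

Next she should compare washed and unwashed preparations from 1% down to 0.0001% over the whole assay period. Cytokines should be remeasured at half each washed limit and at a shared tolerated dose, with viability confirmed.

Toxic washes beside a milder extract would indicate removable material, although they would not prove it is salt. Protein and pigment measurements will reveal whether algal contents also escaped. If readily soluble actives interest the programme, she should screen the washes too.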